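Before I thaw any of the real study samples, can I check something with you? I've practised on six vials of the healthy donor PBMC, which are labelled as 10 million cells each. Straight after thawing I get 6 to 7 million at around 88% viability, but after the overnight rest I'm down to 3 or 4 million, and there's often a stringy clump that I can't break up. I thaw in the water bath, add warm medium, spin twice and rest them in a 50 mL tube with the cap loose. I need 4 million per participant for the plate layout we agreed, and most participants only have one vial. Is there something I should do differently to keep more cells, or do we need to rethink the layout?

Try a nuclease before changing the layout. That clump is almost certainly DNA from dying cells trapping live ones. Add Benzonase at 25 to 50 U/mL to the warm thaw medium and leave the cells in it for 10 minutes.

Thaw until a sliver of ice remains, dilute dropwise, and spin at 300 g for 10 minutes. Rest at 2 million/mL in about 3 mL of complete medium, with the tube tilted so cells don't pile up.

Some overnight loss is normal, so split two practice thaws between overnight and two-hour rests, comparing yields and control responses. Use the shorter rest throughout if it performs well.

If you still can't reliably clear 4 million, plan for 3 million by dropping the lowest-priority condition, especially as participant vials may recover less well.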